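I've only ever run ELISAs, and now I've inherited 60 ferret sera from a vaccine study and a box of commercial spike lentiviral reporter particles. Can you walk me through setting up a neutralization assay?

You'll mix diluted serum with particles, add susceptible cells and measure lost signal. Assuming SARS-CoV-2 spike and luciferase, you need 293T-ACE2 cells, white 96-well culture plates and BSL-2 approval and training.

First titrate the particles, choosing a dose in the linear range at least 100 times background. Heat-inactivate sera at 56°C for 30 minutes.

Make eight threefold dilutions from 1:20 in duplicate. Mix 50 µL with 50 µL of particles, incubate for an hour at 37°C, then add 20,000 cells in 50 µL. Read at 48 to 72 hours.

Include no-serum wells (0% neutralization), cells alone (100%) and a known neutralizing antibody on every plate, then fit the 50% dilution, counting the twofold particle dilution.

To check specificity, first pilot four sera with pre-bleeds and control particles bearing an unrelated envelope. Start with RdPro (derived from RD114), because even heated ferret serum can nonspecifically inhibit the usual choice, VSV-G. Confirm that the control signal stays flat across dilutions.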